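A gel-shift assay is meant to measure how much of the protein LC3B has become attached to lipid. In purified reactions, a soluble intermediate can travel alongside the product and swell its band. Spinning down the membranes tells them apart.

Mass imaging of young wheat has a similar weakness. Isotope peaks from acetylated wall fragments overlap those of fragments carrying ferulate, which seems too abundant until an enzyme strips off the acetyl groups. In each case, one position on a scale holds two substances.

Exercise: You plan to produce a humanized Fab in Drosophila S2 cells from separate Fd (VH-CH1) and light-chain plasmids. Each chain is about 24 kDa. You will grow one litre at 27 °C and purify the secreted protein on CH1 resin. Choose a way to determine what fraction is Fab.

Solution: Sizing would merge any pairs built from these similar chains. Fd–Fd could hide beneath Fab as the intermediate hides beneath lipidated LC3B, making the fraction too high. Both are soluble, so a spin will not help.

CHO cells secrete some humanized heavy chains as stable, disulfide-linked homodimers, despite the chaperone BiP and available light chain. Fd dimers resemble Fab in CH1 capture, light scattering, gels and melting. Insect cells may do likewise, so look for all three chain pairings by non-reduced intact LC-MS. Then resolve the reduced chains and measure their calibrated molar Fd:light ratio, R. If only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1), and the remainder is Fab.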